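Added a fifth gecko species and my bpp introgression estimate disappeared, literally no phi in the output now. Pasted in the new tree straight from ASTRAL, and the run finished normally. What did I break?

You replaced your network with a plain tree. ASTRAL's output has no hybrid nodes, so bpp ran the ordinary multispecies coalescent, which has no phi. Compare the old and new Newick strings and you should see that the repeated hybrid label has gone.

- Root the ASTRAL tree on your outgroup, since its rooting is arbitrary, and strip the branch lengths and support values.
- Add the introgression event back with bpp --msci-create, and paste the resulting extended Newick into the control file.
- Keep phiprior set, with species tree estimation and delimitation off.

If the fifth gecko splits the donor or recipient branch, decide whether the event belongs before or after that split. Then do a very short run to confirm that phi appears, and check which parent it refers to, since you may want 1 − phi.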